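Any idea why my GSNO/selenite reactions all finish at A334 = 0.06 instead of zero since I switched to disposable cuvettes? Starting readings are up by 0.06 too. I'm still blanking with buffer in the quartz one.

The extra 0.06 is almost certainly the difference between your cuvettes. Plastic generally transmits less than quartz at 334 nm, and a quartz blank leaves that difference in every reading. The identical shift at the start and finish is the giveaway, since leftover GSNO or selenium formed during the reaction would not raise both equally.

1. To confirm it, blank with buffer in quartz as usual, then read the same buffer in a disposable cuvette. It should give about 0.06.

2. From now on, blank in plastic. Ideally, zero on the actual reaction cuvette before adding GSNO and keep it facing the same way, which also removes differences between individual cuvettes.

3. If you prefer one blank for a whole series, first read buffer in five or six cuvettes from the box. Agreement within about 0.005 is fine for most runs. If they vary more, zero each one or use UV-grade disposables, and recheck when you change lots.

Your existing runs are still usable. Subtract the measured offset before calculating concentrations, percentage losses or log plots, because 0.06 would otherwise count as about 65 µM GSNO in a 1 cm cell. Absorbance changes, initial slopes and rate constants fitted with a freely varying endpoint need no correction.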